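When an incidental trait pushes a measurement up, groups with that trait seem to excel at whatever is being measured.

Consider two proteins imaged by super-resolution microscopy. If one is scarce, it appears as scattered specks, and the noise probably weakens their correlation. Cells that simply make more of it can appear to bring the proteins together.

Likewise, older people with less synaptic protein in their spinal fluid can show apparently worse white matter on MRI. Roomy brain ventricles may be responsible, since extra fluid could both dilute the sample and leak into the image measurement.

**Exercise**

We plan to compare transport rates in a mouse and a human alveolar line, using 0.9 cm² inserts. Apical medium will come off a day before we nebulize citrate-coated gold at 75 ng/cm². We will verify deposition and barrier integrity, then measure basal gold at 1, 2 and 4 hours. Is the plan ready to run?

**Solution**

The rate is inferred from arrival, and any unmatched trait that speeds arrival will be counted as transport. Surface liquid depth corresponds to abundance or ventricle size. Lines can differ severalfold in it, so matched doses don't ensure matched concentrations or distances. The deeper-layered line will probably seem slower, and every planned sample is early.

The plan needs additions. Reserve about ten inserts per line and collect their liquid at exposure time, without rinsing. Depth in µm is 10 × volume (µL) / area (cm²), so 4.5 µL here would mean 50 µm. Add the nebulized depth, and estimate concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm). Include a 24-hour harvest, and always keep apical rinses, cells and basal medium separate. Apical retention followed by catching up would point towards the liquid.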